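Dear student,

How can an injured heart give a normal blood test? In mice that sicken days after a single dose, cardiac proteins can flood the blood while the animals still look well. By the time illness shows, levels may be normal, probably because leakage has eased and the proteins clear quickly.

Botanists meet something similar with two buds on a cut Arabidopsis stem. One suppresses the other, but in some lines the leader stops, for unknown reasons, and the loser catches up. Final lengths suggest that they hardly competed. In both cases, later events erase the evidence.

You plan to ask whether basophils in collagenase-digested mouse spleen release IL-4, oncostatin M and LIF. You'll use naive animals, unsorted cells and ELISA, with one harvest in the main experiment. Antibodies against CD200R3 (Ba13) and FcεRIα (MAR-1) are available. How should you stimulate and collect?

Your single harvest resembles that last bleed or final length: placed late, it could miss a passing response. In lung digests, LIF can be raised at three hours but no longer at 24, while the other two persist. If spleen behaves likewise, you would wrongly strike LIF from your list.

No analogy predicts the other difficulty. In lung, 1 µg/mL Ba13 can leave all three at control levels although basophils carry the target's transcript, whereas MAR-1 induces them without priming. The reason is unknown and laboratories differ, so for spleen these are suspicions to test. Pilot both antibodies at 1 µg/mL, with isotype and unstimulated controls, harvesting separate wells at three and 24 hours. Take IL-4 above isotype as activation. Unless the pilot says otherwise, use MAR-1 and collect at three hours.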